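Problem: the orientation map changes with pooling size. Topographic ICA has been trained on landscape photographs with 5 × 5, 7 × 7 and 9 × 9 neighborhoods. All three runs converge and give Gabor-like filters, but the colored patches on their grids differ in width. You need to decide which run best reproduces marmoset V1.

Choosing by patch width may select a run with no domains in visual space at all.

Cause: the grid groups units by correlated energy and preserves position only locally. Without smooth global retinotopy, it cannot be read as a cortical surface. Wider pooling is unlikely to repair this, though the evidence comes from limited imagery, so test every run.

Remedy:

1. Discard poor Gabor fits, then draw the remaining units at their fitted image coordinates, colored by orientation and unsmoothed. Judge this picture.
2. Form 4, 5 and 6 equal orientation classes in turn. Cover the region with B equal bins, roughly one per class member.
3. Score each class as D = Σ p log(pB), summing over occupied bins, each holding a fraction p of its centers.
4. Rank D against 10,000 uniform random sets of matching size.

Typical or low scores count against a run. High scores need confirming against shuffled orientation labels. Good coverage rescues nothing, because scrambled maps cover very well. If all runs fail and the test detects synthetic domains, choose none.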